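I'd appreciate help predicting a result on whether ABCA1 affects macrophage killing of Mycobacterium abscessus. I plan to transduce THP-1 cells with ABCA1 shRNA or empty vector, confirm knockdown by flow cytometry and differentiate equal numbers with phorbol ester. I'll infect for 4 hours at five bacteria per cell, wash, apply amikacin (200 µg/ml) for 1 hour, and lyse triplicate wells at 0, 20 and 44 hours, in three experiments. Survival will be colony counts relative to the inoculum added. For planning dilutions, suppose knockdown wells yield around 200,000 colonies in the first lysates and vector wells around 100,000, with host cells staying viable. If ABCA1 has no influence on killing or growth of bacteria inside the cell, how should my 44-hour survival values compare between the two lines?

The 44-hour count is the product of the number of bacteria that entered the cells and their subsequent net growth or killing. Dividing by the inoculum leaves both contributions in the result, because the two lines receive the same inoculum.

The first lysates already differ twofold. Under the stated assumption of no effect on intracellular killing or growth, that difference must arise from loading, such as greater uptake or more adherent cells after differentiation. If each population then changes by the same factor, the difference persists. For example, with an illustrative inoculum of one million and fivefold growth, knockdown wells would go from 200,000 to 1,000,000 colonies and vector wells from 100,000 to 500,000. Reported survival would be 100% against 50%, despite identical intracellular behaviour.

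Could the gap close by 44 hours? That would require the heavier load to limit growth or destroy host cells. A twofold difference at this modest burden is unlikely to do so, and the cells are stated to remain viable. Extracellular regrowth after amikacin removal could add counts, but would need to be substantial and disproportionate to erase the ratio.

The knockdown should therefore show about twice the vector's 44-hour survival value even if ABCA1 has no intracellular role. To assess killing or growth, divide each line's later counts by its own time-zero count, which should give equal fold changes, and report initial recovery separately. Plan for roughly twice as many colonies from knockdown wells throughout, which the same tenfold dilution series will cover.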